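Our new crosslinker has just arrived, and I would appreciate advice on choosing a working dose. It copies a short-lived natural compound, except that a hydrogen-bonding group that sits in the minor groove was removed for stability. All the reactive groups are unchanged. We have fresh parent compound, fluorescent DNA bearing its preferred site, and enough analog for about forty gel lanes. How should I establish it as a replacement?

Most people would raise the dose until the native duplex gives a good band. That can hide a reversed preference. The deleted group may have both secured native binding and excluded other sites, which could now react far better.

Instead, test both compounds under matched conditions on native, singly substituted and doubly substituted duplexes. Set each dose below saturation on that compound's best substrate. Rank sites by crosslinked signal over crosslinked plus uncrosslinked signal, and require matching rankings and mapped reaction sites. Reversal is sparsely documented, so check it directly by including sites the parent rejects.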